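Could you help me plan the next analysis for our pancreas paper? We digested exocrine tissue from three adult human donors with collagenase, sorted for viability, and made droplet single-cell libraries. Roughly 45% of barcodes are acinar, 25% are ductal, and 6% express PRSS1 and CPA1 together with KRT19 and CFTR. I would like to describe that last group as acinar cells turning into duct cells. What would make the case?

Epithelial cells often leave a digest still fastened to a neighbor. Estimated doublet rates can therefore approach 30% even after sorting, far beyond what loading predicts. Acinar and terminal duct cells touch, so treat your group as suspected pairs.

Your fractions imply an overall rate of 0.06 / (2 × 0.45 × 0.25), about 27%. This assumes random pairing and may overshoot, but it makes doublets credible.

Work donor by donor, scoring cell cycle and retaining proliferating clusters. Most importantly, blend the mean normalized acinar and ductal profiles equally. Suspicion is supported if your group correlates with this blend at 0.99 or more and less well with either parent.

Then ask whether it exceeds both parents in UMIs and genes, has no markers of its own, and attracts DoubletFinder calls at a 20% expected rate (pN = 0.25, pK by sweep). If every test agrees, exclude it as putative doublets, merge donors, and repeat at 10%.

These thresholds are provisional. If the group survives, demonstrate both programs within individual cells in sections before proposing an intermediate.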